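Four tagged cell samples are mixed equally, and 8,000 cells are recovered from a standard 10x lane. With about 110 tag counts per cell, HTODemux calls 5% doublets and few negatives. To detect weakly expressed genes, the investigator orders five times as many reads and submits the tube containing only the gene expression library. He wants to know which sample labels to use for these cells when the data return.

Keep the existing HTODemux labels and join them to the deeper expression matrix by cell barcode.

**1. When would further sequencing put such labels in doubt, and does it here?**

The concern arises when tag counts grow from hundreds into thousands per cell. HTODemux and GMM-Demux can then mistake more singlets for doublets, which favors demux_tags or deMULTIplex2, followed by a check for missed doublets and unassigned cells. Here, only the expression library was submitted. The caller's input remains at about 110 counts per cell, so the new reads cannot alter its decisions.

**2. Is the present doublet fraction reasonable?**

Yes. A standard chip yields about 0.8% doublets per 1,000 recovered cells, giving 6.4% overall. With four equal samples, three quarters of those combine different tags. The expected called fraction is therefore 4.8%, close to the observed 5%.

**3. What should he do next?**

He should remove the called doublets and negatives, apply his usual expression quality filters and analyze the singlets. He has no reason to change callers or thin the tag counts.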